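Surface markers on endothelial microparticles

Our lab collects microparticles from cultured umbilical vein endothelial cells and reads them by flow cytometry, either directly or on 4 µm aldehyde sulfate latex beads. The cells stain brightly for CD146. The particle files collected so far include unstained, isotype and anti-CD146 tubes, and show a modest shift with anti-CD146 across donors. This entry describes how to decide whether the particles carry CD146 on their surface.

1. Select cells confirmed to lack CD146, preferably of several types. Their microparticles are the essential control, because an antibody can stain particles above isotype without its antigen being present. Bright parent cells and agreement between donors cannot exclude this.

2. Prepare negative and endothelial particles identically in serum-free medium, so that their backgrounds are comparable. Include platelet microparticles stained for CD41 to show that the assay works.

3. Stain equal amounts of particles with filtered, titrated anti-CD146. Match clone, fluorochrome and concentration, since each affects background.

4. For bead assays, test the antibody on blocked beads without particles. Glycine plus 5% bovine serum albumin can suffice, but labs disagree on whether blocking keeps antibody off latex.

5. If bead background persists, try staining first. Stain about 15 µg of particle protein in 100 µl for 15 minutes, wash at 20,000 × g for one hour, and resuspend in 1 ml. Add 1 µl of beads, incubate overnight at 4°C, and wash at 300 × g. Process antibody alone in parallel, because aggregates may pellet. Neither order is proven superior, and both require the negative particles.

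6. For direct readings, analyze annexin V-positive and annexin V-negative events separately, as they may stain differently. Lysis with 0.05% Triton distinguishes vesicles from protein complexes but cannot show specificity.

7. Calculate specific signal as endothelial particle fluorescence minus negative particle fluorescence. Claim detection only if it consistently exceeds the variation among negative preparations. If both shift alike, record that no specific staining was detected. This does not prove absence, since small or dim vesicles escape detection.

8. Confirm weak or important findings by immunogold electron microscopy, and establish background afresh for each antibody, because the supporting evidence covers few markers from one laboratory. Use this procedure for particles of known origin, as it does not transfer directly to plasma or urine.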